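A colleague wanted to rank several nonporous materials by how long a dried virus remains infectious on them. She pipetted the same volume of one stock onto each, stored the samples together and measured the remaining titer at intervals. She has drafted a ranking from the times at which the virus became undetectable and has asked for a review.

Using identical drops seems fair, but they bead on some materials and spread on others, and denser deposits stay infectious longer. Her ranking could reflect geometry alone. Unless she means to model splashes, she should measure each footprint and repeat at equal infectious units per wetted area. She can confine the same dose and volume to equal areas, or set concentration = target density × footprint / drop volume and report the unequal doses and drying times. Evidence beyond glass and coated glass is lacking, so she should also test a tenfold lower density on each material.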